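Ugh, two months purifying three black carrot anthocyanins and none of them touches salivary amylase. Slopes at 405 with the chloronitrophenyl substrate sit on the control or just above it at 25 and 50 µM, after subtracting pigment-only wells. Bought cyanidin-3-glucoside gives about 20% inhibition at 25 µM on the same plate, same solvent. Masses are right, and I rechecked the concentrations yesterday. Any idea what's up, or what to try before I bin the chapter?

Don't bin it, because the readout may be hiding inhibition. Even HPLC-purified black carrot anthocyanins can inflate apparent chloronitrophenol release enough to erase a 20% effect, while bought standards behave normally. Co-purified material may enhance the product's absorbance, which pigment-only wells would miss. The cause is unproven and it may not apply to your isolates, so check.

Compare chloronitrophenol standard curves with and without each isolate. Include cyanidin-3-glucoside mixed with each isolate in the assay: if its inhibition vanishes, suspect masking, which more C18 cleanup may not cure.

Next, run all four alongside acarbose by single-injection calorimetry, injecting enzyme into about 1 mM substrate with 0, 50 and 100 µM pigment. Inhibition lowers the initial power and prolongs the reaction. If only calorimetry shows it at 50 µM, rank by calorimetry. Go to 200 to 500 µM if needed and material allows, but avoid absorbance above about 50 µM, where pigment swamps the signal. Also try starch, measuring maltose by chromatography, because a small substrate can miss inhibitors that block starch binding.

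Pigment absorbance drifts at assay pH, differently for acylated and simple forms, so pre-equilibrate them equally and subtract blank slopes. Also measure the well pH and check the bought standard by HPLC, since acid or an impurity could explain its inhibition. Slopes just above control may also reflect protection of dilute enzyme, which 0.01% Tween 20 throughout should even out.

If they stay inactive without optics, their bulkier, often acylated sugars could be hindering binding. Remove the acyl groups from a little material with mild alkali under nitrogen, reacidify, desalt and retest. That separates the effect of acylation from that of the sugars, and gives you a chapter on which features cost activity.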